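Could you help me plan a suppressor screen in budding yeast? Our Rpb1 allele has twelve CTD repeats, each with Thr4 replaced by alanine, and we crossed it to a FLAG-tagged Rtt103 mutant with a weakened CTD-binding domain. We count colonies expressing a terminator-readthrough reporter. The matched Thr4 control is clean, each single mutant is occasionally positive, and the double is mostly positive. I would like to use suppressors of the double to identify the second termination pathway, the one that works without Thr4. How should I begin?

Begin by establishing that there is a second pathway to find. The native CTD has 26 repeats, so your double is really a triple mutant. Lost repeats can make two defects in one pathway look strongly synergistic while the matched control stays clean. Your screen might then recover genes that merely compensate for a short tail.

1. Have a 26-repeat CTD synthesized with Thr4 substituted throughout, and install it at the endogenous locus. Crossing this to the Rtt103 mutant matters most, since the Thr4 mutant alone could look the same at both lengths.

2. Assay all eight combinations of length, Thr4 status and Rtt103 genotype. The short, unsubstituted CTD with mutant Rtt103 tells you whether truncation alone drives the interaction.

3. Analyze each length separately. With single-mutant frequencies a and b and negligible background, independence predicts a + b − ab, and epistasis predicts about max(a, b). These lie close together when positives are rare, so report uncertainty across biological replicates.

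4. Assign the pathway from the 26-repeat strains. Epistasis there supports a shared pathway, especially with binding evidence. Synergy only at twelve repeats means that length buffers the combined defect. Synergy at both lengths makes separate contributions more plausible, though partial-function alleles in one pathway can also synergize.

5. Look for hidden effects of shortening in a sensitized background, such as another mild termination mutant. Deleting the array is no substitute for shortening it, and here would be lethal.

6. Score a second phenotype, such as cold sensitivity, and pair FLAG-tagged wild-type Rtt103 with every CTD allele. A tag alone can mimic a double-mutant defect.

Evidence for this reversal is limited to one protein pair, so let your own strains decide. If synergy survives, screen in the full-length double. If it disappears, drop the screen or recast it as a search for what CTD length contributes.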